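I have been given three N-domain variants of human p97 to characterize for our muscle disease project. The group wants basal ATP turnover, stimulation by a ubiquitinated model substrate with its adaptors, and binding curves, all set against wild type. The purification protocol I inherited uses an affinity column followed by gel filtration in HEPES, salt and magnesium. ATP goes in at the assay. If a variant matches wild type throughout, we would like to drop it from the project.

Dropping a variant means trusting a normal result, and this protocol gives me only one purification history to judge by. In the yeast relative Drg1, including ADP during purification changes mutant phenotypes despite ATP in the assay. A variant can go from not binding substrate to binding and responding, and an ordinary basal rate can turn out elevated. Five minutes in 1 mM ATP does not erase the binding difference. Whether p97 does this is unsettled, so I should treat its purification history as an open variable.

First, I will split the cell pellet for wild type and for each variant. One half gets purified without nucleotide, and the other with 1 mM ADP in every buffer from lysis onward. That makes eight preparations per round. Piloting just one mutant is tempting, but some Drg1 defects persist either way, so an unchanged mutant would not clear the other two.

Next, I will measure basal and substrate-stimulated ATPase activity for every protein in each condition, with at least two biological replicates in triplicate.

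Then I will follow binding and dissociation by surface plasmon resonance, with 1 mM ATP in both the preincubation and the running buffer. If something is not stimulated, I need to distinguish failure to bind from failure to let go.

For analysis, each variant goes against wild type purified the same way. ADP purification lowers the binding signal of wild-type Drg1, so a shared reference could mislead me here.

I expect any phenotype that is independent of this choice to appear in both comparisons. Where the two disagree, I will report both with their purification conditions, since the experiment cannot say which represents the cell.

I will book column time for eight preparations per round, and propose dropping a variant only if it matches its own wild-type control under both conditions.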